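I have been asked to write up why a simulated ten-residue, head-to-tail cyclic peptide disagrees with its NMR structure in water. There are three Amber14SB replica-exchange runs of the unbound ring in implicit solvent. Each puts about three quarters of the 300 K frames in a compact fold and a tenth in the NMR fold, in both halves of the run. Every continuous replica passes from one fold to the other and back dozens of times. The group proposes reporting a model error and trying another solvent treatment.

Repeated simulations of a small ring share the same torsional barriers, so their agreement is informative only if those barriers get crossed. When escape needs neighboring ψ angles to move in concert, every run can stay in the same wrong fold. I would worry about that if the transitions were absent or went in just one direction.

Here each replica makes dozens of round trips between the very folds in question. Those are continuous trajectories, so the changes are real rearrangements and cannot be explained by structures swapping into the 300 K slot. The NMR fold is reached often and abandoned often, and the proportions hold steady over time. A hotter ladder or a pool of protocols is not needed to interpret this.

I will go ahead with the group's reading. I will report the 300 K populations, with uncertainties from the spread among runs, and state that this combination of force field and solvent favors the compact fold at equilibrium. Changing the solvent treatment while retaining Amber14SB is a sensible next calculation, since it will help show which part of the model is responsible.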